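An organism often looks more vulnerable in a simplified test than in its real surroundings. I have been reading about targocil, which blocks export of a wall polymer in Staphylococcus aureus. In serum, the polymer can keep accumulating at doses far above those that stop growth in broth. Nobody knows why, but the broth result is evidently a poor guide to what the polymer does in serum.

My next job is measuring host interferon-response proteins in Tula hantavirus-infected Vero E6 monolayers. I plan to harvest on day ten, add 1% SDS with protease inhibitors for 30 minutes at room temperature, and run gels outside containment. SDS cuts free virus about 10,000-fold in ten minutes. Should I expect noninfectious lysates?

My figure comes from cleaner material than I will be treating. Free virus is my broth culture, and the infected monolayer my serum, so I risk overrating the kill and carrying live virus to an open bench.

Infected monolayers do remain infectious after this treatment, perhaps because viscous lysate shields the virus. Harshness is no better a guide than the cell-free figure, since the milder 0.5% NP-40 leaves nothing detectable after 30 minutes. I will start there, testing my heaviest cell load in my smallest volume. After removing the detergent, I will culture the material on fresh cells for at least 7–9 days and check by immunostained plaque assay. Release will need working controls, no positive replicate and biosafety approval.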